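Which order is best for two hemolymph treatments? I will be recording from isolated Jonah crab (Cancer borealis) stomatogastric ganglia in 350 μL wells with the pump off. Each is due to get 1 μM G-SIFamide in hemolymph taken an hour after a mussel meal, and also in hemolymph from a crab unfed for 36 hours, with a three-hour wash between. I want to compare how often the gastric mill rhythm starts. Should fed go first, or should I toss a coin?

Toss the coin to pick the only hemolymph that ganglion will get. Whichever treatment comes first will largely prevent the peptide from starting the rhythm again. If unfed comes second, expect around a tenth of the usual response rate. Random order cannot recover those lost responses, and the limited evidence on longer washes says three hours will not either.

You could easily miss this, because the peptide still speeds the pyloric rhythm and the dorsal gastric neuron usually still bursts.

After at least 30 minutes of rest, give saline and then 1 μM peptide in saline for 15 minutes each. That control produces no detectable suppression. Run the pump for 60–90 minutes, then give the assigned hemolymph alone and with freshly added peptide, again for 15 minutes each.

Call it a gastric mill rhythm when inferior cardiac bursts reach one second, with breaks in the pyloric pattern and coordinated lateral gastric, anterior median and dorsal gastric activity. Get more crabs, and compare fed with unfed across separate ganglia.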